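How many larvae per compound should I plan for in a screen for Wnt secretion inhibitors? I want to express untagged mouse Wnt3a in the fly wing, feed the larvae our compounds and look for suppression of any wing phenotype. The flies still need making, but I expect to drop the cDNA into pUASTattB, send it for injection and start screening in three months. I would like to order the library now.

Every wing you score will descend from an injected embryo that grew up and bred, and that step could stall your screen. Untagged fly Wg, Wnt2, Wnt4, Wnt6 and Wnt10 in pUASTattB can kill larvae and pupae that carry no driver. The hsp70 promoter might fire a little by itself, or nearby enhancers might switch it on. Where the deaths occur, bigger injections, weaker DNA and cooler rearing don't help. Experience varies among labs, though, and some obtain good Wg lines from that plasmid.

I would clone into pJFRC81-Insulated-GGA, which is distinct from plain pJFRC81, and target ZH-86Fb. That pairing delivers all seven fly Wnts, making it a reasonable bet for a mouse one. Inject 200 to 300 embryos alongside GFP in the same vector and site, and tally larvae, pupae, adults and founders. Heavy excess death with no founders calls for a redesign.

Larvae per compound will depend on the strength and variability of your line's phenotype. Order the pilot injection now, and buy the library once you have measured those.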